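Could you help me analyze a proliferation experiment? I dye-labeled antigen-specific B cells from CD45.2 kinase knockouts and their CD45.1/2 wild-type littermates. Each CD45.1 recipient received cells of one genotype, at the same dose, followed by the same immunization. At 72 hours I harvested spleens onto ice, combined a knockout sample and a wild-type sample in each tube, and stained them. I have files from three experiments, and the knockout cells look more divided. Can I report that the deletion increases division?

Yes, provided the ordinary comparison supports it. Wild-type cells become a doubtful baseline when they respond in the same animal as the mutants and compete for something scarce, such as T cell help. A gap can then come from slower wild-type division. Your two donor populations divided in different recipients and met only on ice, so neither could have taken help from the other. You can use the wild-type values as they stand.

1. Gate live, single B cells, exclude host cells, and separate the two donors by allotype. Check that the CD45.2 and CD45.1/2 gates are cleanly resolved.

2. Locate the undivided dye peak and choose one definition of highly divided. Apply the same number of divisions as the cutoff for both genotypes.

3. Calculate the highly divided fraction within each donor population, and assign that value to the recipient it came from. Each tube supplies values for two different mice.

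4. Plot every recipient by genotype, marking which experiment it belongs to. Flag any with too few donor events to give a reliable fraction.

5. Estimate the knockout mean minus the wild-type mean with a 95% confidence interval. Treat mice as replicates and include experiment as a block. Repeated stains of one spleen should be averaged first.

6. Check that the direction holds across the three experiments, particularly if each used a single donor per genotype.

If the difference is consistent and its interval lies above zero, report that knockout B cells divided more than littermate cells after transfer into separate hosts, and give the size in percentage points. You do not need additional wild-type:wild-type co-transfers to support that statement. They would become useful if you later put both genotypes into one recipient and wanted to know which population accounted for the gap.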